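**Cdh5-CreERT2 labels trophoblast as well as endothelium in the mouse placenta**

When you use an endothelial Cre driver to trace cells, measure vessels or delete genes in the placenta, consider that it may also act in trophoblast. This happens in Cdh5-CreERT2; Ai14 mouse conceptuses examined at E12.5, after the dam receives 1.2 mg of 4-hydroxytamoxifen (4-OHT) by gavage at E10.5. As expected, tdTomato marks most fetal endothelium and most placental hematopoietic progenitors. It also marks sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast layer I (SynT-I), but not MCT4-positive layer II (SynT-II). Invasive trophoblast around maternal vessels in the decidua is strongly labeled too.

In the labyrinth, tdTomato therefore borders maternal blood spaces as well as fetal vessels. Reading every labeled lining as endothelium would count maternal spaces as fetal vasculature, and checking trophoblast with MCT4 alone would miss the problem.

Invasive trophoblast expresses Cdh5, and one possible explanation is that the labeled labyrinth trophoblast does too. Another is that the transgene is active in these cells or their precursors independently of the native gene. Either way, cell identity has to come from something other than the reporter.

Co-stain sections for tdTomato with MCT1 (1:200) and the endothelial marker Endomucin (goat antibody at 1:200 or rat at 1:100), using both pulsed Cre-positive and Cre-negative placentas. Cre-dependent signal in MCT1-positive, Endomucin-negative cells means that trophoblast is labeled. Signal in Cre-negative tissue means background or reporter leak. To tell the two thin syncytial layers apart, stain for MCT1 with MCT4 (1:200) and use confocal microscopy.

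An E7.5 pulse also labels trophoblast, including most parietal giant cells. Don't assume that the labyrinth pattern carries over to other Cdh5 drivers, reporters, doses or stages. If your interpretation depends on when trophoblast was labeled, include a vehicle-only litter to check that labeling requires 4-OHT. Reporter labeling also does not prove deletion of another floxed allele, so in a knockout, check deletion in trophoblast before attributing a placental phenotype to endothelium.

The usual reading still has its place. The driver labels most aortic and placental endothelium as intended, and trophoblast cannot be mistaken for vessels in tissues that contain none, such as the embryonic aorta or brain. Nor does it distort reporter counts among cells independently identified as blood cells.

In the labyrinth, let the co-stain decide. If endothelium is well labeled and MCT1-positive cells are not, you can read tdTomato-positive linings as fetal vessels in those samples. If trophoblast is labeled, or you have not yet checked, define fetal vessels by Endomucin and score tdTomato within them.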